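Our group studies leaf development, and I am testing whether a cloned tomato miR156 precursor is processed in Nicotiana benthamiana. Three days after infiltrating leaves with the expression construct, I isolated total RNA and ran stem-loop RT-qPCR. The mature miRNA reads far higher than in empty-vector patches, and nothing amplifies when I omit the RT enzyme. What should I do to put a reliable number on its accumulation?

First establish how much of the signal is RNA. Infiltrated leaves contain many copies of your construct, which can copurify and be read as mature miR156. Omitting the RT enzyme also removes most of this false signal, so that control offers little reassurance. The evidence comes from a few assays in transfected cells, so test your leaves directly.

Set up paired 20 µL reactions, each holding 5 µg RNA, 2 µL of 10× buffer and 40 units of RNase inhibitor. Give one 4 units of RNase-free DNase I. After an hour at 37°C, bring both to 5 mM EDTA, heat to 75°C for 10 minutes and put them on ice. Measure the RNA again and use 10 ng per 15 µL reverse transcription.

Subtract the reference Ct from the miR156 Ct to get ΔCt. The undigested reading is inflated about 2^(ΔCt digested − ΔCt undigested) times. Process RNA-free construct in the same way to show whether it amplifies and whether digestion works. Base your accumulation figure on digested RNA from both construct and empty-vector patches.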